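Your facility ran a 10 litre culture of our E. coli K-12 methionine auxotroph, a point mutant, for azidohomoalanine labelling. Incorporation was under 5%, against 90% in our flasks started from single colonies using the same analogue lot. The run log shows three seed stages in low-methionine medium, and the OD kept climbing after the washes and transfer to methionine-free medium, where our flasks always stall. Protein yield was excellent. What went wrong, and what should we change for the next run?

Most likely, methionine prototrophic revertants took over your seed train. Point mutations can revert, and three stages in low methionine give those cells a strong advantage. They make their own methionine, which easily outcompetes azidohomoalanine, explaining the continued growth, excellent yield and poor labelling.

To confirm, plate washed cells from the harvest, any retained seeds and your stock on minimal agar with and without methionine. Similar counts on both mean prototrophs have taken over, and sequencing the locus and checking strain identity will help distinguish revertants from a contaminant. If the cells still need methionine, look for carryover from the washes or yeast extract or casamino acids in the feed.

Next time, start from a single colony verified as auxotrophic, minimise seed stages and keep methionine in excess throughout, around 100 mg/L for seeds and more for dense cultures. Remove it only at the final washes. Allow 20 to 30 minutes for depletion, and require an OD plateau before adding analogue and inducing, so a bad batch costs you no reagent.

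The lasting fix is a deletion strain that cannot revert, such as a metA or metB knockout. Check its incorporation in a flask by intact mass before returning to 10 litres.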